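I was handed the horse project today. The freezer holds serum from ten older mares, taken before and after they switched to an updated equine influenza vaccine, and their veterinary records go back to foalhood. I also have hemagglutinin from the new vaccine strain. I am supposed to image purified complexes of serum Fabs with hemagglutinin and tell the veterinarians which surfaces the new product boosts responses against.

I need those records first, to learn which strains primed the mares. Their memory cells could answer the new vaccine through avidity while making Fabs that slip off its hemagglutinin during purification. So I will obtain the earlier hemagglutinins and image both bleeds on every protein, old and new, separately. Any site that gains over its own baseline on any protein goes on my list. Without the old proteins' baselines, I would mistake lingering antibodies for boosting. This rests on little direct evidence, so I will test additional sites by competition with paired sera.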